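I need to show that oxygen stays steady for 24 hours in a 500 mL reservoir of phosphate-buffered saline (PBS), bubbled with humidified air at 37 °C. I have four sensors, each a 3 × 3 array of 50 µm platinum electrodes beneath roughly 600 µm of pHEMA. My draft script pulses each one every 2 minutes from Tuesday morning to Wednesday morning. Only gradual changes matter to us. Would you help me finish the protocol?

The customary approach is the one in your script: leave a few minutes for oxygen to diffuse back, and watch for a downward drift from depletion or fouling. Its flaw is that frequent pulsing drives these sensors upward. In air-saturated PBS, a reading every 2 minutes makes the signal grow by roughly two thirds over a day, so a perfectly steady reservoir would appear to gain oxygen.

The change that matters most is to read hourly, which reduces that drift about twentyfold. You give up little, because the sensors already need over half an hour to respond fully.

1. Put all four sensors in PBS by Monday morning, so that they soak for at least a day.
2. On Tuesday, let them settle in a separate beaker of air-saturated PBS at 37 °C and take a reference reading from each.
3. For this and every later reading, apply −0.5 V against Ag/AgCl for 20 seconds and average the current over the final 5 seconds.
4. Move them to the reservoir, wait an hour, and begin recording once an hour. Leave them unpulsed in between. Keeping every thirtieth point of a 2-minute run would not help, since the sensors would still receive all the pulses.
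5. Plot each sensor's current against time. Reduction current is negative, so a negative slope means that the signal is growing.
6. On Wednesday, repeat the reference reading in freshly air-saturated PBS at 37 °C. The difference from Tuesday gives each sensor's net change, within which opposing drifts can cancel.

Expect nearly flat traces and reference readings that differ only slightly. Set the script's interval to 3,600 seconds, and report the reservoir as steady unless the sensors share a trend clearly larger than their own change in the reference beaker.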